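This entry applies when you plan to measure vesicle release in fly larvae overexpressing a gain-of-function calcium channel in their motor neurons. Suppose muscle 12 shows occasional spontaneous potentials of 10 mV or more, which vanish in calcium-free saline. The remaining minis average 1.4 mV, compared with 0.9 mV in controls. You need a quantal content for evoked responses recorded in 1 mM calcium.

Most people would first divide the evoked response by the calcium-free mean mini, since the trace now looks clean. However, these minis can stay enlarged after the giants disappear, and they may still contain several vesicles. If single quanta are normal, your answer would be over a third too low. Adding TTX or BAPTA-AM does not settle the matter, because enlargement can survive those too.

Try this workable, though unproven, check in a few mutant and control larvae.

1. Stimulate without TTX in 0.14 mM calcium. Reduce it to 0.1 mM if multiquantal responses persist, so that failures predominate.
2. Make an amplitude histogram and find the first peak above the failures.
3. If it is poorly defined, titrate to roughly 80% failures and collect about 100 successes.

If there is still no peak, report amplitudes and failure rates only. For a peak near 1.4 mV, retain the usual calculation. For a normal peak near 0.9 mV, flag the minis as possibly multivesicular and try dividing the summation-corrected 1 mM response by that peak.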